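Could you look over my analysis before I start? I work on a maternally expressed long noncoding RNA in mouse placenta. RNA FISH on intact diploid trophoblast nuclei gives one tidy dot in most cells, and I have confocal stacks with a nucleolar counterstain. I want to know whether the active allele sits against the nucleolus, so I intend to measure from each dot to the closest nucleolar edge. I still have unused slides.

Use those slides first to find out whether the dot is at the gene. RNA can collect in one tidy focus elsewhere, so your current stacks establish only where the RNA lies.

1. Hybridize a biotinylated probe without denaturing, and develop it with tyramide so the signal survives the next step. Include an RNase control and, ideally, a transcript known to remain at its gene.
2. Permeabilize briefly, denature, and hybridize a DNA probe for your locus in another colour.
3. In nuclei showing both alleles, measure from the RNA centre to the nearer DNA centre: d = √(Δx² + Δy² + Δz²), in micrometres.
4. Choose a cutoff suited to your resolution, around three z-steps, and confirm that the control transcript passes. Report all distances and the fraction within the cutoff, keeping nuclei with several dots separate.

If dots consistently adjoin a locus, measure nucleolar distance from that DNA signal. If many are distant, even the nearer allele may not be their source. Tag the region with a validated, tightly linked transcript of established imprinting instead.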